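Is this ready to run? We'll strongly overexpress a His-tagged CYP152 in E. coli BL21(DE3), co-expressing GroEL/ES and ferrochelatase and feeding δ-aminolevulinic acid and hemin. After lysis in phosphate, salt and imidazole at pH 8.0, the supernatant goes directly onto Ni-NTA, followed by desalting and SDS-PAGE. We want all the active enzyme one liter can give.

Nothing in that sequence establishes that the protein contains its cofactor. Feeding a culture the ingredients doesn't ensure assembly, and neither a tag nor a denaturing gel distinguishes finished enzyme from unfinished.

Your clean band could therefore be about half apoprotein. CYP152s can fall that short of heme even with everything you're adding, though the cause is unknown, and you would overestimate your useful yield.

Add one overnight step before the column: incubate the clarified lysate with hemin. First bring it to 0.1% polyethylenimine, centrifuge and measure total protein. Stir in 2 mg hemin for every 100 mg, and leave it for 16 hours, preferably at 4 °C under foil. Spin off the precipitate and continue as written. Expect roughly three quarters of the enzyme to be loaded and about 1.5 times the holoenzyme, and confirm the loading with pyridine hemochromagen and Bradford assays.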